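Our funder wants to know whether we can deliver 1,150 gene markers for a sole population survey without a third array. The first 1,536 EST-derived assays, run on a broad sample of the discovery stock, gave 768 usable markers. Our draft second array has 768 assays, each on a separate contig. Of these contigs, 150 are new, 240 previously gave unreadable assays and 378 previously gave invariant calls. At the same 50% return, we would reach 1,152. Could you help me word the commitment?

Don't commit to 1,150 with this design, because about 1,090 is a better forecast. Nearly half your slots revisit contigs with invariant calls. The read errors or rare haplotypes that probably caused those predictions can also generate their replacements. Unreadable assays usually suggest trouble at the oligo sites, so those contigs keep their ordinary prospects if you bind elsewhere.

Use this calculation, where y is your first array's yield:

New markers = y × (new contigs + unreadable contigs + ⅔ × invariant contigs).

That gives 0.5 × (150 + 240 + 252) = 321, leaving you about 60 short.

Keep all 240 retries of unreadable assays, and replace invariant contigs with new or previously unreadable ones wherever possible. Every six replacements gain about one marker, so you would need to replace nearly all of them. Alternatively, budget for about 120 extra assays on comparable new contigs. Either route only reaches the target on average.

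The two-thirds factor is not firmly established. Write "we anticipate roughly 1,050 to 1,100 markers, subject to a pilot", and measure each category's yield in that pilot.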